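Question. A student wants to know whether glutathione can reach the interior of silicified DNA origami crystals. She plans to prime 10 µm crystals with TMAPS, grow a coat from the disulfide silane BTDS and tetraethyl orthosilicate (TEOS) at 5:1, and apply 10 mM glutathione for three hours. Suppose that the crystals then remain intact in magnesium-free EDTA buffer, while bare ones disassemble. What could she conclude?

Model answer. Her test assumes that a material made from two competing precursors inherits the weakness of the more abundant one. Incorporation depends on reactivity as well as abundance, however, and a minor component that polymerises early can form a self-supporting network.

TEOS probably has that head start over the larger BTDS. Glutathione could then reach every pore and cut every disulfide while ordinary silica kept the lattice standing. She could conclude that the coat protects, but a claim that glutathione is excluded would be unsupported. Blends have given inconsistent results across laboratories, so the TEOS explanation also needs a test.

As TEOS can make a coat nondegradable even against five times as much BTDS, she should repeat the work with BTDS as its complete replacement, using enough to make up for slow deposition. For 40 µL of crystals at 30 nM monomers, primed at 4°C, this means about 1.9 µL undiluted, eight hours of stepwise warming to room temperature, and a night of shaking.

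She should challenge reduced and unreduced portions in the EDTA buffer for at least three hours, beside the blend. If the reduced BTDS-only crystals are the only coated ones to collapse, the original resistance points to the inclusion of TEOS.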